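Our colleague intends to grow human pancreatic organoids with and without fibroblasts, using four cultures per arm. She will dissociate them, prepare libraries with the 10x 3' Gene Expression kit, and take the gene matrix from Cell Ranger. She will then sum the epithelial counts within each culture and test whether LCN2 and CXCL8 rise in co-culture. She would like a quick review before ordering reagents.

The plan is sound. The point worth considering with cultures like these is how each gene's count is produced. In 10x Flex, a gene is usually measured by several probes whose counts are added together. In fixed pancreatic organoids and co-cultures, one of those probes can provide almost the entire signal, and the gene matrix gives no sign of it. A Flex experiment would call for comparing the individual probes' fold changes before relying on the sum for a key gene.

She is using the 3' kit, however, which captures transcripts by their poly(A) tails. It has no gene-specific probes, so there are no probe contributions to inspect, filter or average. Standard gene counts apply.

Her question also suits those counts, since each gene is compared with itself across conditions. Summing within each culture makes the culture the unit of replication and preserves the integers that a count model needs. She should do her usual cell quality control, normalize for library size, and run the comparison as proposed.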